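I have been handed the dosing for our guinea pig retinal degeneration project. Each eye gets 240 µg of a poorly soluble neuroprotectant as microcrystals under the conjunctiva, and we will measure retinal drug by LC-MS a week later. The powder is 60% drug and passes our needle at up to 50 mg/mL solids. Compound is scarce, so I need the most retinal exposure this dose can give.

My instinct is to cover plenty of sclera with a broad bleb. But spreading the crystals may also feed more drug to conjunctival blood vessels and lymphatics, and a compact deposit can leave several times more in the retina.

So how small can I go? Volume is dose divided by the product of drug fraction and solids concentration: 0.24 mg/(0.60 × 50 mg/mL) = 8 µL. I'll inject that posteriorly, after assaying what leaves the needle. The evidence is thin and from other species, so I'll check against the same powder mass in 160 µL.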